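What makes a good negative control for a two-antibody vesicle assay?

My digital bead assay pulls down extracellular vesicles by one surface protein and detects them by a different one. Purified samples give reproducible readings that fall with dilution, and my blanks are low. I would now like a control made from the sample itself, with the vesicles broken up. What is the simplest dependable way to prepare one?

Most people reach for Tween-20, but concentrations up to 15% can boost the signal, sometimes approaching threefold. The likely cause is that one vesicle becomes several fragments, each displaying both targets.

Instead, sonicate a chilled, detergent-free aliquot for roughly 20 minutes, so that few pieces retain both proteins. Measure it against an equal untreated input and a blank. The ratio (treated − blank)/(untreated − blank) should approach zero.

This has not been widely verified, so try times from 0 to 30 minutes and keep the shortest that plateaus near background.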